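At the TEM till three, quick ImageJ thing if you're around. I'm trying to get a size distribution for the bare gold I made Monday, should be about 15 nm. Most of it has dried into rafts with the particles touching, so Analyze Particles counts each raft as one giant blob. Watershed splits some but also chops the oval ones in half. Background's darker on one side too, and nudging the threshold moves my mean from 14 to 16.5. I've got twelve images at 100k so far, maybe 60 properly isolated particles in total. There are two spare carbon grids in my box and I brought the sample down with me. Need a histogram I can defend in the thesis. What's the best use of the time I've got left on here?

Make a more dilute grid now, because separated particles will help more than any processing. Dilute about fivefold in pure water, glow discharge if available, apply 5 µL for a minute, then wick it off and let it dry fully. If polylysine is handy, a brief coat and rinse beforehand helps pin particles apart. Save the second grid to adjust the dilution.

While it dries, center and spread the beam, and refresh the gain reference if the gradient persists. Then image raft edges on the old grid as insurance. On the new one, keep magnification fixed, stay close to focus and sample several squares. Aim for at least 300 particles, saving raw files with their calibration.

Leave ImageJ until after three. Use Subtract Background with the light background option and a radius several times the particle diameter, blur by one pixel, and apply one automatic threshold method, such as Otsu, throughout. Skip watershed, exclude edge particles, and reject clumps by solidity and inspection so genuine ovals survive. Check about 30 by hand, then report equivalent diameter, standard deviation, count and exclusion rules.

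If both grids raft, hand-fit ellipses to every clearly outlined particle in randomly chosen fields. That is perfectly defensible in a thesis.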